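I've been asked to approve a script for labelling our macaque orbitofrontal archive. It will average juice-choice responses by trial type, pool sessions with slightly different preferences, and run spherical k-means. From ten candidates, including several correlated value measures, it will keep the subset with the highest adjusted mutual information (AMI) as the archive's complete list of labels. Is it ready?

"Complete" bothers me, since the list comes from telling similar things apart. Whatever a method can't distinguish, it records once. Short-read assembly does this to two identical vector copies in a DNA clone, making two separate inserts look like one.

My near-copies are the correlated variables. Their clusters, blurred by changing preferences, probably run together, and AMI charges for each added variable. I'd get too few labels, each covering unlike responses.

So, not yet. The AMI peak is a conservative count, and I need to separate how many from which. I'll set the number by regression, stopping when another variable explains less than a further 5% of responses. The script should report its best subset at every size, and I'll take the labels from the size regression supports.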